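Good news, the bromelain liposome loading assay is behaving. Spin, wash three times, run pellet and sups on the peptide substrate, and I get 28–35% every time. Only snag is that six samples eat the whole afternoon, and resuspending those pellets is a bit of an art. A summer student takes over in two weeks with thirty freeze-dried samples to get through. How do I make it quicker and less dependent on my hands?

I'd drop the washes, spin once and compare a fixed volume from the top of the supernatant with a lysed, unspun aliquot. Loading, including surface-bound enzyme, is 100 × (total minus supernatant) / total. Thirty samples should fit into a day, with no pellets to resuspend.

Reconstitute with a fixed volume and stand for 30 minutes before spinning. Dilute in iso-osmotic assay buffer with your usual activator, then give triplicate wells of a 96-well plate Triton X-100 at about 0.5% final. After ten minutes, add substrate with a multichannel pipette and read initial rates. Reverse pipetting avoids Triton bubbles.

This week, run six samples by both methods, and check free bromelain with and without Triton. Agreement within about five percentage points is good enough. One spin may read higher because loosely bound enzyme stays on.

Simply comparing intact and lysed samples is quicker, but peptides can enter some freeze-dried liposomes, making enclosed enzyme count as outside. This varies by formulation, so first read a washed pellet with and without Triton. Skip the spin only if it shows little activity until lysed and the shortcut matches your usual figures. Sepharose CL-4B spin columns are better only if you need the cleaned liposomes afterwards.

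Give the student a one-page protocol, a ready-made spreadsheet and a reference batch for every plate. Once they can reproduce your 28 to 35%, have them reconstitute ten vials at a time, since bromelain digests itself while waiting.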